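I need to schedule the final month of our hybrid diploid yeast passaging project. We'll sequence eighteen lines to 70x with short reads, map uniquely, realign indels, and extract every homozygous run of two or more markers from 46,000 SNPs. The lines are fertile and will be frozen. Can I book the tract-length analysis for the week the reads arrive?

That assumes every departure found in a vast search is real. When true changes are uncommon, occasional misreadings of everything else can crowd the list. Crystallographers see this when variable protein loops swamp a screen with apparent binding events, even in crystals given no compound.

My false hits would be tiny homozygous runs. They'd drag the length distribution downward and suggest an abundance of short conversions.

Runs under ten SNPs, above all two or three, can be wrong despite this depth and processing, probably because of diploid miscalls. So I'll schedule sporulation of several lines first, and submit all four spores of a tetrad from each alongside the diploids. I'll start at ten SNPs, calibrate to the marker count from which every tested tract segregates 4:0, and only then analyse lengths, omitting unconfirmed shorter runs.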